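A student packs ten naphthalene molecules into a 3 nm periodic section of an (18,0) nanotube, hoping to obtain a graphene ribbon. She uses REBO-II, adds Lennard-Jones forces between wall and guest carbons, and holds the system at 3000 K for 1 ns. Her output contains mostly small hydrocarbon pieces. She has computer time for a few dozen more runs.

Question 1. Most people would first turn up the temperature or drive off the hydrogen quickly. Why should she do neither?

Answer. The host becomes unstable above 3000 K. Hydrogen does hinder fusion, but it also seals the edges and keeps the sheet flat. Removing too much favors cages and the beginnings of an inner tube.

Question 2. What should she alter?

Answer. She should lower the C–H bond energy modestly, from 4.53 to about 3.8 eV, by moving the exponent β of its attractive term from 1.4344 to 1.54 Å⁻¹. Released hydrogen stays in the cell so that it can rebind. She should then try every hundredth from 1.50 to 1.57, since coarser spacing could miss the useful range entirely.

Question 3. How does she pick the best run?

Answer. She looks for three things together: numerous hexagons, guest atoms averaging roughly 0.7 Å from their best-fit plane, and around 30 hydrogens bound to her 100 guest carbons. A closed, bare product calls for a smaller β. The influence of initial packing is untested, so she should repeat with new arrangements.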